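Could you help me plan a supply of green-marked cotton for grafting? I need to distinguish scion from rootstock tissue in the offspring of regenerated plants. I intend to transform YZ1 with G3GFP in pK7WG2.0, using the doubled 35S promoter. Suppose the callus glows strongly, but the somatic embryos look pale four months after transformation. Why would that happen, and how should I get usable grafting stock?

That is how G3GFP behaves in your system. It looks as good as sfGFP and Clover in callus, then pales in embryos while they stay bright. Nobody knows the mechanism. General inactivity of doubled 35S is excluded, because it drives those other two strongly in embryos. Something about the variant itself is a possibility, as is silencing in particular lines.

You can get your stock without settling that question.

1. Rebuild with sfGFP or Clover. This matters most, because both remain visible in regenerated plants and in the offspring you will graft.
2. Use tobacco infiltration only to verify that the new construct fluoresces. G3GFP looks fine there too, so it tells you nothing about persistence.
3. Regenerate several independent lines and collect their seed separately.
4. Examine the grafts while they are young, since both greens look dimmer in older tissue rich in chlorophyll.
5. To mark the other graft partner red, use tdTomato, or the dimmer mCherry if you need a tag half the size for a fusion. Skip mRuby2, which is almost undetectable in embryos.

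If you are obliged to use a different variant, raise roughly ten independent fluorescent lines alongside ten carrying one of my suggested reporters in the same color. Hold vector and promoter constant. Record each as callus and as four-month embryos of matching stage, with unchanged, nonsaturating settings. Subtract the empty-vector signal and calculate candidate brightness divided by reference brightness at both stages.

A ratio that declines in almost every line means you should change reporters, although it does not identify the cause. When fading affects only some lines, continue with the others. When both reporters fade everywhere, investigate expression and imaging before judging either. When the candidate's embryos remain bright, keep it and verify it in young stems.

Otherwise, start the Clover construct now and raise your grafting stock from that.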